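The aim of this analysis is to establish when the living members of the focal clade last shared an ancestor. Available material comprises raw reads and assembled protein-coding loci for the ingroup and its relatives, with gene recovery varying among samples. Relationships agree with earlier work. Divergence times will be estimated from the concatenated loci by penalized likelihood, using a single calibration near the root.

Branch lengths depend on how sequences are processed, and dates inherit that dependence even when relationships hold. Resampling one matrix cannot expose it.

We will therefore cross two alignment methods, including a codon-aware one, with three thresholds for genes per sample, preserving the taxa that define the focal and calibrated nodes. Every combination will undergo branch-length estimation, smoothing cross-validation and bootstrap dating under an identical calibration. Existing evidence is too limited to predict the size or direction of change. We will tabulate all ages and intervals and present their span as a sensitivity range, without attaching a confidence level.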